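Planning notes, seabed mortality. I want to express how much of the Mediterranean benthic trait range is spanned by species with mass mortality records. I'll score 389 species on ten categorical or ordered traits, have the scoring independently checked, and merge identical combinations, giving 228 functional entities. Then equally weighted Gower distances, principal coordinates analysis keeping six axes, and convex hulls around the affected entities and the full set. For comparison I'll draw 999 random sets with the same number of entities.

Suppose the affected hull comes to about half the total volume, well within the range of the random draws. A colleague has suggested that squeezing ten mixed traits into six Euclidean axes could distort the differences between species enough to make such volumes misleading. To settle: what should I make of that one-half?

I'll start with what the compression loses. Ten mixed traits can need more than ten axes to represent fully, and Gower distances need not be exactly Euclidean, so six axes will misplace some entities. But benthic traits such as growth form, size, feeding and longevity tend to covary, so I expect six to retain the main contrasts. I am also taking a ratio within one space. Stretching any axis changes both volumes by the same factor, and the random sets pass through the same projection as the affected set. To overturn the comparison, affected entities would have to be unusually clustered or extreme specifically along the discarded, weaker axes. That is possible, but nothing here suggests it.

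Next I wonder how sensitive the number is. One-half in six dimensions corresponds to about 89 percent of the full span along each axis, if the shrinkage is even. The same span would give roughly 0.56 in five dimensions and 0.45 in seven. So the exact fraction depends on the axes retained, but moving it to a tenth or nine-tenths would take far more than that.

Could the hull have saturated, or merely reflect how many entities are affected? At one-half it has room to move in either direction. It certainly depends on the count, but my draws match that count, and merging identical combinations prevents duplicates from inflating it.

I would take the result as it stands: species with mortality records span about half of the six-axis trait volume of these 389 species, about what the same number of randomly chosen entities would span. They are broadly spread, with no evidence of an unusually narrow or wide range, although this does not mean that half of ecosystem function has been lost. I would answer my colleague by reporting the agreement between Gower and six-axis distances and the results for four to seven axes, expecting the same conclusion.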